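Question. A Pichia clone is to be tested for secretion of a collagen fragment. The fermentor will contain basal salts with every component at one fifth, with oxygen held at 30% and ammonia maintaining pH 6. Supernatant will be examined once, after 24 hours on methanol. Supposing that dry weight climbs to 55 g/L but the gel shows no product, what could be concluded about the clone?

Model answer. Heavy growth is being demanded of a lean medium, with growth itself the only evidence of adequate feeding. A supporting nutrient can run out while fuel remains, and the consequences get attributed to the organism. Mats of water molds, for instance, keep gaining mass in still broth after nearly exhausting its free amino acids.

Here the doubtful nutrient is nitrogen. Diluted phosphoric acid takes less ammonia to neutralize, leaving a reserve worth only 12 g/L of cells, which pH control need not maintain. The blank lane therefore cannot establish poor expression.

In this medium, proteolysis can begin suddenly and remove everything secreted within one daily sampling interval, possibly because nitrogen-starved cells release proteases. Repeat with about 5 g/L ammonium chloride added before pH adjustment. From the glycerol feed onward, take samples every few hours for ammonium assays and reducing gels, and read any band that appears and then vanishes as degradation.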